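It is easy to misread fading RNA stain in a healing tadpole tail as a gene switching off. Amputation opens the notochord, the tail's supporting rod, to reagents, and healing shuts them out again, so the signal can fall without any fall in expression.

Low glucose from acid-treated cellulose can deceive too. Coarse grades remain partly undissolved after a treatment adequate for fine ones, probably because their interiors wet slowly. In each case, apparent quantity depends on penetration.

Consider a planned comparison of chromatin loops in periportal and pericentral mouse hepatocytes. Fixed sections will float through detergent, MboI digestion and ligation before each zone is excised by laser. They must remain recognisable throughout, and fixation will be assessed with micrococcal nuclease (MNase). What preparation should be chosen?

MboI, like the stain and the acid, acts from outside, and crosslinked liver lies in its path. A slice chosen for durability will therefore risk uncut chromatin and missed loops. Digestion is indeed poor above about 10 µm, although hindered diffusion remains only the proposed cause. MNase digests thicker slices and gives no warning.

Extra time helps in the other two cases, but is not an established substitute for thinness here. Cut at 8–10 µm, roughly one nuclear diameter, from blocks fixed in 1% paraformaldehyde for 4 h at 17°C. These sections are durable enough for 1.2% SDS at 65°C for an hour. Quench with Triton, digest overnight, and judge the preparation by the MboI smear on a gel.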